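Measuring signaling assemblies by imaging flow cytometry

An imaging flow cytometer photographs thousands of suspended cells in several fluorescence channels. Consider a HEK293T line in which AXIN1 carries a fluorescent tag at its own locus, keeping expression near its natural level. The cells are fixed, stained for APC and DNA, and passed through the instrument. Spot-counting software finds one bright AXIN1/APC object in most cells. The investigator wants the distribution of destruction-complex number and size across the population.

Add an E1B-55k antibody to the panel before interpreting any spot. HEK293-derived cells express this adenoviral protein, which can concentrate AXIN1, APC, DVL2 and tankyrase in one perinuclear aggregate of roughly 1–4 µm. Endogenous tagging offers no protection, and collecting more events only measures the aggregate more precisely. Its prominence differs among laboratories, so establish its frequency in the clone at hand.

Define positive staining against an E1B-55k-free line. Fill holes in the resulting mask, because the viral protein coats the aggregate, and add a margin for resolution and channel misalignment. Tabulate overlapping AXIN1/APC spots as E1B-associated, then remove them before setting the threshold for faint foci. Report both classes and the diffuse fluorescence. This masking rule has not been benchmarked, and cytometer images are flat, so check the classification in confocal stacks of at least 100 cells per condition. Native complexes may escape both instruments.

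Next, run cells treated with each of two independent E1B-55k siRNAs or a control, confirming depletion by immunoblot at about 72 hours. Expect most round aggregates to disperse, and mask any residual rods. Confirm the population measurements in a WNT-competent line lacking E1B-55k, since software cannot undo sequestration.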